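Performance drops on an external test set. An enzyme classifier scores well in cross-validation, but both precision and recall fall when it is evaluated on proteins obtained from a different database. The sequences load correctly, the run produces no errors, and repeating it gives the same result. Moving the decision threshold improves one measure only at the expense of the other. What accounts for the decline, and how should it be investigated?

Most likely, cross-validation was optimistic because close homologs fell on both sides of the splits. Cluster the training sequences at about 30% identity and repeat it with whole clusters held out. If the score falls to the external level, that is the realistic performance on new families, and improving it calls for more diverse training data or pretrained protein embeddings.

Next, the databases may define enzymes differently. Compare labels for sequences present in both, read about 25 confident errors in each direction, and relabel under one rule if they conflict.

Finally, the external proteins may differ in taxonomy, length or fragment content. Break down performance by each, then filter fragments or add training examples where it fails. Class balance alone cannot explain lower recall, and further threshold tuning won't restore lost discrimination.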